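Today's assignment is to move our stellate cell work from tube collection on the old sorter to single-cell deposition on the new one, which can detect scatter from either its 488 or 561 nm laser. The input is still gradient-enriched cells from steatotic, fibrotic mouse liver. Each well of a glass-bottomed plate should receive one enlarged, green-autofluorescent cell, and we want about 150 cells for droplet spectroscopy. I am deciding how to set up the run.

Choosing the strongest scatterers would fill most of my wells with opaque, diffusely glowing cells that lack discrete droplets. I will therefore deposit only green-bright cells of medium side scatter, reading the 561 nm detector on a linear scale because a log scale compresses the bands. Old channel values won't carry over, and I can't assume the boundary does. I'll view trial deposits from both bands and set the upper limit where opaque cells become the majority. With roughly half usable, I should fill 300–450 wells, more to cover misses, and measure visibly intact cells that day.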